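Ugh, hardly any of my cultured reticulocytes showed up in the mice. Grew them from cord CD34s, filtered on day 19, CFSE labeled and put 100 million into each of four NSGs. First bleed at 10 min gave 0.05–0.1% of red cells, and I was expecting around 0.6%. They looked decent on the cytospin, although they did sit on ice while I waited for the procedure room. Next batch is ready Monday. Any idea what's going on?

My best bet is that they left the circulation before your first bleed. NSGs still have macrophages that remove human red cells within minutes. This clearance appears saturable, so a dose as small as 100 million can be hit especially hard. Your 0.6% expectation is about right for full recovery, which even ordinary donor cells are unlikely to give at 10 minutes. Four similarly low results argue against missed injections.

These are the causes I'd consider, in order:

1. The mice need macrophage depletion. If you haven't already, give clodronate liposomes intravenously, typically 100 µl of a 5 mg/ml suspension three days before transfer and 50 µl the day before. That means starting Friday for Monday. NSGs can tolerate it poorly, so check that your protocol covers it and weigh them daily.

2. The cells were lost or damaged before injection. Filtration, labeling and washing can leave fragile cells that still look good on a cytospin. Spin gently, keep albumin in the buffer after labeling, and recount just before injecting, checking for clumps and pink supernatant. An hour or two on ice is unlikely to explain this much loss.

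3. The cells are there, but you're missing them. Hemoglobin quenches CFSE, and cultured reticulocytes are much larger than mouse red cells, so they can fall outside your scatter or singlet gates. Spike labeled cells into mouse blood at 0.6% and check that you measure that. Confirm with anti-human CD235a, titrated to avoid agglutination.

On Monday, run the spike before injecting anything. Then give two depleted and two untreated mice your reticulocytes mixed equally with leukoreduced donor red cells carrying a far-red label. Add about 20 µl per dose of washed mouse red cells in a third color as a tracer. Bleed at 2, 10 and 60 minutes, then 4 and 24 hours, and save some mixture to measure the input ratios. Dividing each human-to-tracer ratio in blood by its input ratio gives recovery, including any loss before the first bleed.

If clodronate rescues both human populations, you have your answer. If donor cells circulate but reticulocytes don't, suspect the preparation, and next try unlabeled cells straight after filtration, detected with CD235a. If both still vanish, check depletion by F4/80 staining of liver and spleen, and try topping up to about a billion cells with donor red cells. Then consider cobra venom factor, since mouse complement also opsonizes human red cells.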